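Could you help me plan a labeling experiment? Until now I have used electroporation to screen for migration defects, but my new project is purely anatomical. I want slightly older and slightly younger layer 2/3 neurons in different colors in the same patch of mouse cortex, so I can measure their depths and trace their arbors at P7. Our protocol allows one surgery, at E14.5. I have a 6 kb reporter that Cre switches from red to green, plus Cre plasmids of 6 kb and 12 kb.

Choose the 12 kb Cre, because the length mismatch is what staggers the labels. Large DNA seems to stay near the ventricular surface, where cells go on to produce later-born neurons. Your smaller reporter also reaches older cells already moving away. Green neurons should therefore tend to be younger and more superficial, and red ones older and deeper. Assuming that the scarce Cre plasmid dilutes out and marks the oldest cells would give you the assignment backward.

1. Check supercoiling on an uncut gel, and keep stocks cold.
2. Mix reporter at about 2 µg/µL with Cre at 15–25 ng/µL.
3. Titrate each Cre stock toward equal color counts, comparing doses between hemispheres. Around 150 ng/µL can eliminate red and dim green.
4. Compare soma distances from the pia between colors within each brain, treating each animal as one replicate.

Expect heavily overlapping bands with means a few tens of micrometers apart, so color cannot date an individual neuron. Support is still slim, and no formula predicts the offset from length, so measure yours before tracing.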